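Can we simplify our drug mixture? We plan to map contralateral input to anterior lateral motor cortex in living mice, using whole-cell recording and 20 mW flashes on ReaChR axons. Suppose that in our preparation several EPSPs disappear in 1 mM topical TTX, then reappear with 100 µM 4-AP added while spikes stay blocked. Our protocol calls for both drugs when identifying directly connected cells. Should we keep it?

Best answer: Keep it. Some light-evoked EPSPs do survive topical TTX in mouse motor cortex in vivo, and 4-AP may be dispensable. However, dropping it requires that early responses persist in TTX alone and that adding it rescues none of the lost ones.

In your scenario it rescues several while spiking remains blocked, so TTX alone misses direct inputs in your preparation. Apply 1 mM TTX with 100 µM 4-AP, count cells that respond in the mixture as connected, and base any latency cutoff on that classification.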